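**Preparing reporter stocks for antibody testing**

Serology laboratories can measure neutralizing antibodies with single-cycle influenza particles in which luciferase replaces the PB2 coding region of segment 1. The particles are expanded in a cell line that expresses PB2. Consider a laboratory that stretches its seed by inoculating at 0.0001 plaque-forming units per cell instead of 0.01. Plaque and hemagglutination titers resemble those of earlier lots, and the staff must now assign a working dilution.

The dilution should be set by reporter activity, because neither titer requires the reporter segment. The cells provide PB2, so particles lacking segment 1 can multiply and be counted. With a sparse inoculum, they rarely share a cell with a complete particle, and their equally incomplete progeny can accumulate. A lot of normal titer may thus give little light.

Compare lots as follows.

1. Grow small cultures at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell, harvesting each at its own plaque titer peak.
2. Measure the reporter segment and essential segments 5 and 8 in released particles by replicate RT-qPCR.
3. Calculate reporter copies ÷ [(segment 5 copies + segment 8 copies) ÷ 2]. A falling ratio with agreeing references suggests segment loss.
4. Check all segments for new deletions by RT-PCR.
5. Measure luminescence across a dilution series, and select on that activity, supported by RNA content and titer.

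This reasoning comes from limited evidence on antiviral interfering particles. Confirm it for a reporter by comparing light per plaque-forming unit between lots.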